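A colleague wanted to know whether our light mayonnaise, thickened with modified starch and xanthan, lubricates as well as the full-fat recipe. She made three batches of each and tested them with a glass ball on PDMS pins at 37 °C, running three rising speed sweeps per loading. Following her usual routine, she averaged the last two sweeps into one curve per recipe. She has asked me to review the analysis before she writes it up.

Restore sweep 1 before comparing the recipes. Shear and warmth alter mayonnaise, so each sweep measures a different state. Friction can fall further in a thickened light recipe, and your average could hide nearly all of an initial full-fat advantage.

At each speed, average sweep 1 across fresh loadings and calculate its standard deviation. Repeat separately for sweeps 2 and 3, then compare the recipes in three panels. Drop the first sweep only if it reflects nothing but surface conditioning, as a fall confined to new pins would suggest.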